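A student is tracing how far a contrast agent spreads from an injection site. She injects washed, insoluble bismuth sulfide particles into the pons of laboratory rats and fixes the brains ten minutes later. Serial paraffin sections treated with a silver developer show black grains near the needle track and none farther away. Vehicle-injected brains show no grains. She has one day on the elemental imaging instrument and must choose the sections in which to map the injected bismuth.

Most people would first map the stained sections and set the distant, unstained ones aside. Here that is the right choice.

The stain, autometallography, makes a poor screen when tissue may hold metal in forms it cannot develop, such as organic compounds. In human brain after a lifetime of unknown exposures, laser ablation ICP-MS can therefore find metal in unstained tissue, because it measures the element in any form. These rats, however, received insoluble bismuth sulfide and were fixed within minutes. The bismuth is in a form that the stain develops, at amounts well below the ablation detection limit.

The student should confirm that a known positive developed in each run, then list the levels that contain grains. She should map bismuth-209 on the adjacent untreated sections, set the threshold from blanks and vehicle-injected tissue, and distrust signal at cut edges. Faintly stained levels may give blank maps, so the stain is her better guide to the outer limit of spread. The remaining levels can be reported as having no particles detected by staining.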